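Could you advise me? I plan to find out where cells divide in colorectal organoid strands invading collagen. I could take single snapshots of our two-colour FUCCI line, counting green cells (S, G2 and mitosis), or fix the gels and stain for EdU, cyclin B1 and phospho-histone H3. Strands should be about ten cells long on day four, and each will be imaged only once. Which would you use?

Phototoxicity, the common fear with reporters, won't distort a single snapshot.

I'd think harder about counting several states as one. Contributions that point in opposite directions can add up to apparent indifference. A neuron firing at two opposite moments of a stimulus cycle, for instance, can score as unresponsive because the peaks cancel. Your S and G2 cells might similarly favour opposite ends, and the green count would persuade you that position hardly matters.

Use the stains. In some 3D strands, cells replicate as followers and gain ground during G2, so leaders can divide most even with the lowest EdU labelling. Labs have had mixed results, so treat it as a possibility to test in your organoids. Call cells G2 if they have cytoplasmic cyclin B1 without phospho-histone H3, and see whether G2/S rises towards the tip. Locate divisions from the phospho-histone H3 fraction at each rank, then confirm with movies that those cells divide more often and aren't just lingering in mitosis.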